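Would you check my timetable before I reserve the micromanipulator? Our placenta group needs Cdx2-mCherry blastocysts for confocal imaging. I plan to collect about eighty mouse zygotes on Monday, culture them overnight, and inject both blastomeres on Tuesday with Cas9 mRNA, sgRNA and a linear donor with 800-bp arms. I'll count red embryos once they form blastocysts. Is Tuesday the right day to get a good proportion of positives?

Two-cell injection is the usual choice for this sort of insertion, and its flaw is that it does not carry over to monkeys. In cynomolgus embryos targeted at CDX2, it gives a much lower proportion of positives than zygote injection. Your embryos are mouse embryos, however, and in mice two-cell injection is the better of the two. Moving the session to Monday would cost you positives.

Go ahead with the timetable you have drawn up.

1. Amplify and purify the donor beforehand, and have your Cas9 mRNA and sgRNA aliquots ready.
2. Collect the zygotes on Monday and leave them overnight in your normal mouse embryo medium.
3. On Tuesday, make up your usual RNase-free mix, select the embryos that have divided, and inject each of their two blastomeres.
4. Return them to the incubator, and at the blastocyst stage count those with mCherry in the trophectoderm and take them to the confocal.

Reserve the micromanipulator for Tuesday and inject at two cells.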